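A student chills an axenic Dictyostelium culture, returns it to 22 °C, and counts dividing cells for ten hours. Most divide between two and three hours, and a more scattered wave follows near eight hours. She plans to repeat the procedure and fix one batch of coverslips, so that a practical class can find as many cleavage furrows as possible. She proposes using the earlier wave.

Her readout is visible cleavage, which is exactly what she counted.

**When would the earlier wave mislead?** It misleads when defining M/S genes for unperturbed cells. Transcripts peak ahead of division, and the first cycle after chilling is transcriptionally atypical, so that task calls for roughly 5–7 hours against 3 hours.

**Does that concern apply here?** It does not, because she infers nothing about gene expression.

**When should she fix the cells?** She should fix them at two to three hours, as proposed, when tight synchrony gives the most furrows per coverslip.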